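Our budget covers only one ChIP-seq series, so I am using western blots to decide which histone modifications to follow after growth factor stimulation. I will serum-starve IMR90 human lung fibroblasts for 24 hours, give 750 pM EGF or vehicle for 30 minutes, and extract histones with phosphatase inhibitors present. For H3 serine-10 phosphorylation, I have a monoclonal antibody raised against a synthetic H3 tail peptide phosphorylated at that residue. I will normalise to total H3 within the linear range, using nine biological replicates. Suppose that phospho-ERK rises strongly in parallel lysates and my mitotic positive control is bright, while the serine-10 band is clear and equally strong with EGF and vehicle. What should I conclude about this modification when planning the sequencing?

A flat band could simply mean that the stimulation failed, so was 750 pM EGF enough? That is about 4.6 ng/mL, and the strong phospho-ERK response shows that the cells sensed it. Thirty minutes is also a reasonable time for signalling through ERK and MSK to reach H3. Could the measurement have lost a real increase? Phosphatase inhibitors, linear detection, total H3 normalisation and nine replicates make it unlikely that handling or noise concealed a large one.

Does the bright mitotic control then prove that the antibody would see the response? It proves only that some phosphorylated tails are recognised. The immunogen was a synthetic phosphopeptide, whereas cellular H3 often carries methyl or acetyl groups on the adjacent lysine 9. If these obstruct binding, the clear band could represent a steady subset while another subset rises unseen in all nine replicates.

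That is as far as logic takes me, since nothing here identifies the neighbouring mark. As an empirical matter, many serine-10 antibodies are blocked by lysine-9 dimethylation, and those dimethylated tails can carry the whole detectable EGF response in starved fibroblasts. Laboratories only partly agree on this, so I would test it before believing it of these cells.

I would not yet call phosphorylation unchanged or drop it from the sequencing plan. I would run the same extracts with an H3K9me2S10ph antibody beside the conventional one, normalising each to total H3. A dot blot of unmodified, singly modified and doubly modified peptides would establish what each antibody sees. If the combined mark increases, that is the form I would follow.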